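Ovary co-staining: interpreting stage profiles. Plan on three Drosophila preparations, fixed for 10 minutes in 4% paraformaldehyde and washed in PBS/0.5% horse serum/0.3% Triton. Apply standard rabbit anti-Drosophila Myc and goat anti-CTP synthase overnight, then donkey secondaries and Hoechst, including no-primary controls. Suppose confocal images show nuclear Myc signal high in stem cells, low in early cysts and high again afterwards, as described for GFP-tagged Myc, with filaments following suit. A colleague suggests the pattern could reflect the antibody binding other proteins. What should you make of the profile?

The obvious reading is that Myc falls in early cysts and then recovers, with CTP synthase filaments tracking it. Cross-reactivity could in principle mislead, and no-primary controls would not reveal it, since they test only the secondaries and autofluorescence. However, the unrelated protein would have to be nuclear and to fall and rise at the same stages as GFP-tagged Myc, whose detection does not depend on this antibody. That would be a remarkable coincidence, and general background would tend to flatten the dip. The profile can be taken as Myc's real distribution: high in stem cells, low in early cysts and high afterwards, with filament abundance correlated across those stages.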